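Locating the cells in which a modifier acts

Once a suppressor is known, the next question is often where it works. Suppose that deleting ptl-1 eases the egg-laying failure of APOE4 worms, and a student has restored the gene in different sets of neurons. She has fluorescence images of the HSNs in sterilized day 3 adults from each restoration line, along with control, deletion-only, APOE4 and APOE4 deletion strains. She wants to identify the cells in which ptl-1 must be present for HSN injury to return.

The resulting map depends on what counts as injury. Because the deletion itself gives HSN somas a larger, fainter appearance, a map based on those traits may only locate where ptl-1 influences appearance. The course of the proximal axon is a better guide, since APOE4 disturbs it during adulthood and the deletion partly prevents this.

1. Learn from controls the two normal courses, directly ventral or anterior followed by one ventral right angle.
2. Classify surplus right angles, atypical oblique segments and anterior hooks as abnormal, even when the axon is whole.
3. Divide abnormal by scored axons, and compare each restoration line with the APOE4 deletion strain using a chi-squared test.
4. Record blebbing, beading and loss separately and blind, as they appear inconsistently. Verify missing somas by differential interference contrast.
5. Check that each score parallels internal hatching in fertile siblings, and that the new lines have normal axons at L4.

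A site is implicated when restoration there brings back both abnormal paths and hatching. The link between these rests on population comparisons from a single laboratory and does not establish cell death.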